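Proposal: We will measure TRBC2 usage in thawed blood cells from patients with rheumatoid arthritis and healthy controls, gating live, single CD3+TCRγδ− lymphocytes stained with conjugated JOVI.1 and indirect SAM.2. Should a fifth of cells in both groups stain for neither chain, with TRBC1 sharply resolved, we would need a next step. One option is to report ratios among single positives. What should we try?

Review: Contaminating γδ cells would be the usual suspect, but your gate excludes them. More telling is a large remainder in a classification that ought to be nearly exhaustive. When one of two detectors is insensitive, the unclassified items are mainly its own, so dropping them preserves the distortion.

With TRBC1 clear and healthy controls affected, your remainder would probably be dim TRBC2+ cells. Single-positive ratios would then suggest a false tilt towards TRBC1.

Try another anti-TRBC2 clone, since SAM.2 can miss cells that others detect. The evidence across laboratories is mixed, so compare it with JX1.1 or KFNM on several controls. Adopt a dual stain that gives two distinct clusters, reduces double negatives to about 3% or less, and matches the TRBC1-negative fraction within a few points. That fraction can serve as a fallback in healthy controls with two clean peaks, but even patients without cancer can show spurious TRBC1-dim subsets. Use the validated dual stain for both groups, dividing by all αβ T cells.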